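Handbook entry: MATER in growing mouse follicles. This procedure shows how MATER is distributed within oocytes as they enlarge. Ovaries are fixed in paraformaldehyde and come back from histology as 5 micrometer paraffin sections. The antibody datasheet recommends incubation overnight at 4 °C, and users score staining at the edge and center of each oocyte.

1. Check the specimen type. Long incubations can give MATER a false cortical ring in intact, paraformaldehyde-fixed oocytes. These are embedded and sectioned, with their interiors exposed, so the standard schedule applies.
2. Dewax, rehydrate, retrieve antigen as needed, and block to limit background.
3. Incubate overnight as recommended, since the whole-mount problem gives no reason to shorten this step.
4. Wash, apply secondary, wash again, and score normally. Experience varies between labs, so check that a second section gives the same pattern and that a no-primary slide is blank.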